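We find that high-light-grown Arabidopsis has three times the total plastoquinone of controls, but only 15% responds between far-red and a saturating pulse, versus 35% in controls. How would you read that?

I'd read it as a similar or slightly larger photoactive pool alongside a much larger reserve. Setting the control total to 1:

- Responsive PQ rises from 0.35 to 0.45, about 30%, which may be within your error.
- Unresponsive PQ rises from 0.65 to 2.55, about fourfold.

So 95% of the extra PQ is unresponsive, probably stored in plastoglobules as an antioxidant reserve, as expected in high light. Plenty of PQH2 remaining after far-red would support that.

The main caveat is that high-light leaves drain the pool faster and are harder to saturate. Double the pulse intensity, freeze under illumination and try longer far-red. If 15% holds, report both pools in absolute amounts, per leaf area as well as per chlorophyll, since acclimation changes chlorophyll content.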